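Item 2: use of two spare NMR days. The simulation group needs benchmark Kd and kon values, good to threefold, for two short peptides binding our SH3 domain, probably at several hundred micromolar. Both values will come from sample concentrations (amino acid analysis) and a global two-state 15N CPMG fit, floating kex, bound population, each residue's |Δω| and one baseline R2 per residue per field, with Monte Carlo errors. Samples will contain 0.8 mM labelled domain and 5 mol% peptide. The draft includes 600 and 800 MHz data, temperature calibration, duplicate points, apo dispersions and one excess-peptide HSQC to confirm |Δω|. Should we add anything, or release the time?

At 0.8 mM domain you have 40 µM peptide, and Kd depends on the small amount left free after subtracting what is bound. A Kd of 300 µM gives a bound domain population of about 3.6%, while 100 µM gives 4.4%. Overestimating that population by a little over 20% therefore uses up your whole threefold allowance, even with perfect amino acid analysis.

Can the fit do better than that? Short peptides often bind SH3 domains quickly, and a kon of ten million per molar per second would put koff near 3,000 per second. Most residues would then be in fast exchange, where dispersion determines kex and the product of population and Δω squared, but separates those last two poorly. A second field helps little in that limit. The fit could look excellent, with Monte Carlo errors that understate how far small systematic effects have moved the population. Apo dispersions, duplicates and temperature calibration deal with intrinsic exchange, noise and mismatched conditions, but leave this ambiguity intact.

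The excess-peptide HSQC would resolve it if you knew that sample was saturated. However, three equivalents at a Kd of 300 µM give only about 85% occupancy. Shifts that are 15% too small could appear to confirm a fitted population nearly 40% too large, which would put Kd out by well over tenfold. Since kon is essentially kex divided by Kd here, both benchmarks would be wrong together.

So expand that single HSQC into a titration for each peptide before releasing the time. About eight points with the domain near 0.1 mM, running to several millimolar peptide in the same buffer and at the same temperature, should take a few hours each. Fit Kd and the limiting shifts from those curves, then fix the shifts in the CPMG analysis and use it to obtain the rate. If exchange proves too fast for the dispersions to define kex, give the simulation group the titration Kd and only a lower bound on kon.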